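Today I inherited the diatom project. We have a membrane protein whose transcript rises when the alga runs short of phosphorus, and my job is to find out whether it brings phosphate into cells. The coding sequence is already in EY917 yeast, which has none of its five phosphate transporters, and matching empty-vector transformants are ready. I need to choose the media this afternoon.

Most people would start with phosphate as the sole phosphorus source. But a weak diatom transporter might never meet the yeast's entire demand, and I would wrongly call it inactive. I will sustain precultures with 1 mM glycerol-3-phosphate, wash and starve them for four hours, then spot onto 0, 0.1, 1 and 10 mM phosphate, both with and without that supplement. Outgrowing the empty vector only on supplemented plates suggests weak transport, provided the advantage depends on phosphate. Few proteins have been tested this way, so I would verify with radiolabeled uptake.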